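Adhesion that holds a specimen together at rest may give way when liquid moves across it. Whatever is measured afterwards then comes from an altered surface.

In the embryonic mouse brain, some macrophages sit on the walls of fluid cavities, unsupported by surrounding tissue. Ordinary sectioning and staining displace them, so the walls look sparsely populated and formerly attached cells appear to float. Covering each slice in agarose protects them.

Printed gene-delivery arrays offer a less certain example. Each dried spot should deliver one construct to the cells that land on it. Rinsing around seeding can put constructs on the wrong spots, possibly by carrying vector or loose cells sideways.

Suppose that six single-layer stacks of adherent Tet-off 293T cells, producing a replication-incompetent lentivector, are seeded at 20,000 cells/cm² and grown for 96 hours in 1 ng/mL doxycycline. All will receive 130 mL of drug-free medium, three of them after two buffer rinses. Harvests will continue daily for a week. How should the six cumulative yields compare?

Three vessels expose a delicate layer to extra flow, which can weaken its hold by an amount that varies with the pouring. The producers correspond to the macrophages, and the rinses to tissue processing. Expect the rinsed stacks to tend toward lower and more scattered totals, probably because loosened cells last through fewer harvests. The size of the gap is not established, and an early titer may give the wrong ranking.

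The parallels cannot tell us whether unrinsed cells will switch on. That is a separate fact about this system: at about 1 ng/mL, medium changes remove enough doxycycline. The remedy is therefore omission, as with the arrays, and no protective covering is needed. For routine induction, drain gently, do not rinse, and immediately add the 130 mL of warm, drug-free medium at a slow pour. Discard and replace it at 24 hours, then harvest and refeed daily from 48 hours until detachment becomes substantial.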